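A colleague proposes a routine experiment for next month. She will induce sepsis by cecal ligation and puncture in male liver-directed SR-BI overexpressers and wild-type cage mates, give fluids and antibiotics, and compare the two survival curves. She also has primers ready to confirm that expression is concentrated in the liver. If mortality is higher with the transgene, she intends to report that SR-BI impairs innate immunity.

Most people would start with those two curves, but they cannot support her conclusion. These males have nearly exhausted adrenal lipid stores before surgery and underproduce corticosterone during sepsis, even with hardly any transgene expression in the gland. She should split each genotype between vehicle and glucocorticoid plus mineralocorticoid, starting with a small pilot. Rescue means that treated overexpressers survive better than vehicle-injected overexpressers. Merely matching treated wild-types could mean that steroids harmed the controls. I recommend revising the plan to four arms.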